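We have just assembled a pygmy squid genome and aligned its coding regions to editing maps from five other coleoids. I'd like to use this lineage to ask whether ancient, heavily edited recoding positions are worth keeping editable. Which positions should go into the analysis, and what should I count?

Include restorative positions too, since having once tolerated G doesn't establish compensation. Using only the other species, count ancestral nonsynonymous and synonymous sites with strong (N, S) and weak (Nw, Sw) editing. Were editability useless, at least NG = N − S × Nw/Sw would prefer G. Give those your lineage's background synonymous A-to-G rate and the remainder its nonsynonymous rate. Significantly fewer genomic Gs than this predicts suggests editability matters. Teams disagree about whether replacement is actually slowed, and nobody knows why, so check dependence on species choice and on how you call ancestral editing.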